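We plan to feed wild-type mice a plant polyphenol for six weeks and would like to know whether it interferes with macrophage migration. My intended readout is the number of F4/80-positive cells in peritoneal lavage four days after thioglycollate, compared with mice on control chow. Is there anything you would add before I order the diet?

Equal counts won't establish normal migration. Heme oxygenase-1 heterozygous mice have normal day-4 counts, yet their macrophages migrate less in transwells. Such masking is unproven for diets, but start with the approach that exposes it in those mice. On day 4, inject 1.25 µg lipopolysaccharide (LPS) or PBS intraperitoneally within each diet group. Count four hours later, and directly compare the size of the LPS-induced fall between diets. Whatever you find, check motility in transwells, with and without MCP-1, using equal numbers of live macrophages from mice given no LPS.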